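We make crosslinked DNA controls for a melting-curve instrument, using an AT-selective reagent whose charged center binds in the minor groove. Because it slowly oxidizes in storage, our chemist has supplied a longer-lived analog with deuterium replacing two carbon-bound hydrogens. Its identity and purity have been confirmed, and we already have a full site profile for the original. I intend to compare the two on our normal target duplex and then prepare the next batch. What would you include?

The detail that matters is that your analog differs only by isotope. Its charge and hydrogen-bond donors are preserved, and its shape is essentially identical. I would ask for a panel of alternative sites if your chemist had removed the charged center. That group may both promote AT binding and bar GC sites, so its loss could turn the preference around, although evidence for this is scarce. Your center is intact, so proceed as planned.

Treat portions of your normal duplex with fresh original and analog at the same concentrations and in the same buffer. Include an untreated portion, and sample at several times because deuterium can affect reaction rates. Run a denaturing gel and calculate yield as the linked band's intensity over the summed linked and unlinked intensities. Choose the dose and time that meet your existing specification, then confirm them in replicate. Prepare and purify the batch as usual, and compare its melting curve with that of a retained control before releasing it.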